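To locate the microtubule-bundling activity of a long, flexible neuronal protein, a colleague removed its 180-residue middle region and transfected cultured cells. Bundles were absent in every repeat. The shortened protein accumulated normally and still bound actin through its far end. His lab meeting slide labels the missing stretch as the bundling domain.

The label is premature. The bundling element could sit next door, intact but disabled by the deletion, and actin binding at a distant site cannot rule that out. He should remove consecutive 15-residue blocks throughout the middle region and both sides, then test whether pieces without the middle can bundle. If only a neighboring block is essential and a piece containing it works alone, the label moves there. Any essential block also needs same-length scrambled replacements, scored separately for each activity. If bundling returns, that block probably just provides distance.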